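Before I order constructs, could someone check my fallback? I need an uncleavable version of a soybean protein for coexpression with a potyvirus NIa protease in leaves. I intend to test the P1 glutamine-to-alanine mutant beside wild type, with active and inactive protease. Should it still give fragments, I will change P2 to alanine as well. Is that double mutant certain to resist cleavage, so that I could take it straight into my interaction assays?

Test the single mutant, add the P2 alanine if it is still cut, and then test the double mutant too. Your fallback is the right first thing to try, but it is not guaranteed.

The precedent is Arabidopsis EML2, which stays cleavable in Nicotiana benthamiana with only P1 changed. Its long isoform with both alanines, expressed from pBINplus, shows no detectable cleavage by turnip mosaic protease. The extra alanine is probably responsible, but the cleavable single mutant is a slightly shorter isoform in another vector, so the credit so far belongs to the construct as a whole. You cannot carry that resistance over to a different substrate or NIa enzyme without checking.

Order your versions in one isoform and one backbone, with a tag at either end. The two tags matter because one half of a cleaved protein may hardly show up. Express wild type and the single mutant with each form of the protease, matching the conditions of your interaction assays, and probe for both ends.

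Make sure wild type is cleaved well, then inspect the mutant for fragments. Do not score it by how much full-length protein survives. If there are no fragments, keep the single mutant and stop cloning. One alanine is sometimes enough, as it is for KAN1 and DUF707 with plum pox protease in vitro.

If you find fragments of around wild-type size only in the active protease sample, build the double mutant. Run it alongside both wild type and the single mutant, again with active and inactive enzyme. With everything else matched, this also shows whether the P2 change makes the difference in your protein.

Should the fragments persist, hold that construct back and redesign it. If they disappear while wild type is still well cut, take the double mutant into your interaction assays.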